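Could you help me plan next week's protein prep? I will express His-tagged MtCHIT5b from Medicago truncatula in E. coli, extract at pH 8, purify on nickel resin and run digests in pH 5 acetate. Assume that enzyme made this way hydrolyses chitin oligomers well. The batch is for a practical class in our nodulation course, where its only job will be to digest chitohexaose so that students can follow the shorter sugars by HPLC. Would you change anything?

Your usual preparation suits this job. Extraction at pH 8 followed by assay at pH 5 becomes a concern when the question is whether a chitinase cleaves Nod factors, since that activity can go undetected even while chitin oligomers are hydrolysed. Your students will use only chitohexaose, and we are taking good oligomer hydrolysis as given. Here is how I would organise the week.

1. Grow and induce the expression culture as usual, with an empty-vector culture beside it. The second culture lets the class check that digestion comes from the plant protein.

2. Lyse both pellets on ice in your pH 8 buffer. Clear the lysates, then bind, wash and elute from nickel resin in the normal way.

3. Check the eluates on an SDS gel and measure the protein concentration, so that every student receives the same amount.

4. Rehearse the digest in pH 5 acetate with a few enzyme dilutions. Choose one that consumes the substrate gradually over the time available in class.

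5. Have each group set up a complete reaction, a reaction with a matching volume of empty-vector eluate, and a tube of substrate in buffer alone.

6. Take samples at the start and at several later times, stopping them all in the same way. Early samples are useful because the first products may themselves be cut again.

7. Separate the sugars on a column suited to oligosaccharides, such as an amino column, and identify the peaks against chitin oligomer standards. Ask the students to plot substrate loss and product formation against time.

Make enough enzyme for the rehearsal and the class together, so that the dilution you choose applies to the batch they use. Go ahead with extraction at pH 8 and digestion at pH 5.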